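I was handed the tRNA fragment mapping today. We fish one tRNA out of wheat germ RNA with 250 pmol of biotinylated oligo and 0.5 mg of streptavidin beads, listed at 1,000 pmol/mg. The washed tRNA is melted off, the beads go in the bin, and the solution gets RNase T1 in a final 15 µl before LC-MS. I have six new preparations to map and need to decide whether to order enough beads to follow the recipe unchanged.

Fragment signal depends on both how much RNA I capture and how much product the digest releases. If I were digesting on the pellet in 15 µl, surplus beads could cost me over half of it, and I would trim them to just cover the oligo. But my beads are discarded before the T1 goes in. They cannot slow the enzyme or trap its fragments, so having twice the required capacity is ordinary insurance. I will keep 0.5 mg per preparation, order at least 3 mg, and run the recipe unchanged.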